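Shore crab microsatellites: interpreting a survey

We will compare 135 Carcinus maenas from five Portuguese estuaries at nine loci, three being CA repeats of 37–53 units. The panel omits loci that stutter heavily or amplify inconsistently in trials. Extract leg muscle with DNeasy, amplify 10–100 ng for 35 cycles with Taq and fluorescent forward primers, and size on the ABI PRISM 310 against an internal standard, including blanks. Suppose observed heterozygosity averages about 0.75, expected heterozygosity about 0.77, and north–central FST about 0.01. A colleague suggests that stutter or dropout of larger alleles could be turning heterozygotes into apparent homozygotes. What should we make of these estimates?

Let's follow two alleles from a crab's leg to our spreadsheet. Both leave the muscle in equal numbers, and the column has no reason to favour one over a difference of a few dozen bases. At 10–100 ng we have thousands of copies of each, so losing one by chance is negligible, and the blanks watch for stray DNA coming in.

In the PCR, an allele can be left behind if its primer site is mutated or a shorter partner outcompetes it. Taq also slips, turning some product into fragments a repeat or two shorter, especially at our three long CA loci. The capillary resolves those fragments, but at scoring we could miss a weak long peak or mistake a true neighbouring allele for stutter. So our colleague's mechanisms are real, although the trials have removed the worst loci.

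Now let's size them. Each of these losses creates a false homozygote, lowering observed heterozygosity much more than expected heterozygosity. Our gap is 0.02, so FIS is about 1 − 0.75/0.77, or 0.026. Even if we blame it all on scoring, we have lost roughly 3% of heterozygotes, equivalent to a null allele frequency near 1%. If it all sits in the three long loci, that is roughly 8% at each, which would be worth noticing but would leave the overall picture intact.

Finally we turn genotypes into allele frequencies. The same chemistry acts on every estuary, so such modest losses should barely move FST. Hiding strong structure would take extensive miscalling, which would leave a much larger deficit.

We can therefore take the estimates as they stand: high diversity, genotypes close to Hardy–Weinberg proportions, and weak north–central differentiation, as we'd expect with planktonic larvae. Checking FIS by locus and recalculating FST without the three long repeats will address our colleague's point, and we should expect little change.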